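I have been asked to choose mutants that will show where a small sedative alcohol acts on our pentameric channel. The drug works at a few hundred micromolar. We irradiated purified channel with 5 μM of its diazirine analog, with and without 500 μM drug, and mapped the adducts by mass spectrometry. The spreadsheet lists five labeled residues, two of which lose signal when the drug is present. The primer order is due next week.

Above all, I must keep the other three residues open as unresolved. Protection moves two sites up my list, but a real site can stay labeled under a 100-fold excess if the probe binds more tightly or shares the pocket with the drug. How often that happens is unknown, so I need to test ours.

I will run 3, 10, 30 and 100 μM probe and plot each peptide's labeled area over its labeled plus unlabeled area. Early labeling that levels off counts in a site's favor, while a straight line sends it to the bottom. I will compare shapes, since height depends on local chemistry. Then I will repeat the competition in replicate at the lowest probe concentration I can measure.

Protected sites that label early get primers first. Reproducible, unprotected ones that label early follow if structural or functional evidence supports a pocket. I will dock both molecules into the drug-stabilized conformation, because the pocket may sit one or two helical turns from the adduct. Then I will mutate its lining and record both baseline gating and drug response.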